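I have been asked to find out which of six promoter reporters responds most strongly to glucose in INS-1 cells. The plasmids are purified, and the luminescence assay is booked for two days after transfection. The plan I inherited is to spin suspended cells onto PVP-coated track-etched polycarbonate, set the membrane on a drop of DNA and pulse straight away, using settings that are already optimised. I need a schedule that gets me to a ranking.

Before I rank anything, I need DNA inside the cells. Spinning brings them to the pores, but sealing probably takes rapid adhesion, and on this polymer I should expect very few positives. Bare membrane would be no better, and I cannot count on fibronectin within minutes. I could end up ranking background noise. So I will have about 12 nm of alumina put on by atomic layer deposition at 90 °C. Then I will pulse labelled plasmid on both surfaces at my real delay and measure uptake immediately. The reporters can wait for that answer.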